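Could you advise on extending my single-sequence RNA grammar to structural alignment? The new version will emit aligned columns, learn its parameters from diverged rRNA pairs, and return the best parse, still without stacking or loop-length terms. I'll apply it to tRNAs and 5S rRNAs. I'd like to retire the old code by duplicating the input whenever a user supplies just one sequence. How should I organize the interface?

Duplicating the input is the natural shortcut, but the pair grammar won't reduce to its parent. On these RNAs, self-alignment yields about 20% more pairs without increasing the number that are right. Sensitivity looks unchanged while positive predictive value, the correct fraction of your calls, slips some 10 points.

Have the interface request a homolog that is 55–80% identical to the target, which lifts both measures by around 20 points over single-sequence folding. Keep the old code, and run it whenever a user submits one sequence or two identical ones.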